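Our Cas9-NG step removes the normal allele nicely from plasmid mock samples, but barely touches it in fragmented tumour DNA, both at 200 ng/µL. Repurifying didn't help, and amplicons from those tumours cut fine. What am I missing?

You're probably missing that fragmented genomic DNA can compete for Cas9 far more strongly than the same mass of plasmid. Cas9-NG finds a PAM every few bases and gets tied up on the background, so little is free to find the real target. Greater sequence diversity and the many fragment ends may both contribute, but the cause is unsettled. Your amplicons show that the target sequence is cuttable, and the failed repurification argues against an inhibitor.

I'd first dilute the tumour DNA to about 20 ng/µL, and lower if cutting stays poor, then raise the preassembled complex concentration. Try 100 nM, 300 nM and 1 µM at 37 °C, sampling at one hour, four hours and overnight. Cutting can level off with most of the target intact, so extra time alone may not help. Include a known mutant control, because harder digestion can also remove the allele you want to keep. If your site has an NGG PAM, try wild-type or high-fidelity Cas9, which is less easily distracted. Even wild-type can plateau low in this background, so still titrate the DNA and measure how much normal allele survives.

The other serious candidate is the state of the DNA. FFPE extraction or heating can leave it damaged or partly single-stranded, so it resists cutting but still amplifies. Also check that your readout amplicon spans the cut site, so cleaved molecules can't be counted.

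The quickest test is to spike a trace of normal-allele plasmid into tumour DNA and into good-quality sheared human DNA, both at 200 ng/µL, alongside the same spike in buffer. Measure its survival by qPCR across the cut, using one vector-specific primer. Poor cutting in both human backgrounds means competition. If the spike cuts while the endogenous allele survives, the tumour DNA itself is the problem.

The fallback for either cause is to preamplify the locus for 10 to 15 cycles with a high-fidelity polymerase, dilute, and then digest. Stop well before plateau to limit heteroduplexes, and carry a normal-only control, since polymerase errors at the site get enriched too. Make future mocks in normal human DNA, fragmented the same way and at the same concentration, so they predict real performance.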